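A ratio can report a change in its denominator as though it were a discovery about its numerator.

In splicing analysis, each gene segment's change is measured against that of the whole gene. One pairing of algorithms exaggerates whole-gene changes, probably by favouring bright probes, so segments of rising genes falsely appear to be skipped.

In protein blots, a modified protein is often divided by its total amount. The drug CHIR99021 can reduce the total of its target, for unknown reasons. The ratio can then rise without extra modification, and a check requiring steady totals rejects good samples.

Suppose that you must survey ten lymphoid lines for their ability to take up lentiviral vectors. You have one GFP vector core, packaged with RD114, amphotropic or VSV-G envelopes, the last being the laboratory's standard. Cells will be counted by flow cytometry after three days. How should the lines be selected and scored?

The standard has its own dependence on the sample, so it could shift independently of the tests.

| Case | Reference | Possible false conclusion |
|---|---|---|
| Splicing | Whole-gene change | Segment skipped |
| Blot | Total protein | Treatment failed |
| Vector | VSV-G signal | Line unusable, or test envelope exceptional |

With vesicular stomatitis virus cores, lines that fail VSV-G can admit other glycoproteins efficiently, probably because only its entry is blocked. For lentiviral cores, treat this as a suspicion and check it by testing every envelope on every line. Include envelope-free controls. Reproducible transduction through any envelope shows that the core works, so keep that line. Score each stock against itself on a fixed susceptible line at unsaturated doses, listing VSV-G as one more envelope. Leave lines that fail all three unresolved.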